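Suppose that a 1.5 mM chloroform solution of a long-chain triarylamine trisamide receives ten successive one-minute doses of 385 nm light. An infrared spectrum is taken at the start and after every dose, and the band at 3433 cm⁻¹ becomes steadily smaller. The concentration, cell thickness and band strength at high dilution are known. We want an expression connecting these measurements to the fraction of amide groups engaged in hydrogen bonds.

The band arises from N–H groups that are neither hydrogen bonded nor disturbed by oxidation. Light in chloroform creates radical cations, and these apparently form mixed-valence aggregates with neutral molecules, removing intensity from both partners.

Let b be the bonded fraction, and let m be the further fraction lost from the band through oxidation. With total molecular concentration c, path length ℓ and integrated molar absorptivity ε for fully dissociated neutral molecules, the band area is

A = cℓε(1 − b − m).

The quantity we can calculate is therefore

α = 1 − A/(cℓε) = b + m.

Before oxidation, m is zero and α estimates b. Afterwards m is positive but unknown, giving

b ≤ α and Δb ≤ α(light) − α(dark).

Subtracting the radical fraction r would work only if m equalled r. However, a few percent of radicals can perturb several times as many molecules, so m could account for the entire rise. The procedure follows from this.

1. Obtain α(dark) immediately before dosing, and α after each dose. Since b can drift without light, keep a dark control matched in age and thermal history.

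2. Seek separate signs of each term. Stacks contributing to b absorb near 3290 and 1655 cm⁻¹. Species contributing to m absorb broadly near 3200 and sharply near 1566 cm⁻¹. Both pairs are red-shifted, so a red shift alone cannot identify b.

3. Compare normalised N–H loss with 1566 cm⁻¹, 820 nm and r from EPR against TEMPO. Agreement means that m may explain the change.

4. Report the dark estimate, both inequalities and r.

5. Assert light-driven assembly only if the stack bands outgrow the control and a structural measurement, made before the radicals decay, concurs.

The algebra does not show that Δb is zero. The assignments and the size of m also have limited support, mostly from matching kinetics, so use steps 2 and 3 to check them for your compound.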